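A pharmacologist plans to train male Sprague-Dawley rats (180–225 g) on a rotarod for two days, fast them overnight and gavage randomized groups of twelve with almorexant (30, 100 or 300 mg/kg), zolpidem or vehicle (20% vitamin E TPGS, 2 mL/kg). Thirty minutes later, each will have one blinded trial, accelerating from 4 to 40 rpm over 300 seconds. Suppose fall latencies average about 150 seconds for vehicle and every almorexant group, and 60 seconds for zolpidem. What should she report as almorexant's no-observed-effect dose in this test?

The first thing to check with a flat dose response is whether the test could have detected impairment. Vehicle rats fall at about 150 seconds, well clear of both zero and the 300-second limit, and zolpidem cuts that by 60%. The assay therefore has room to move and responds to a sedative under these conditions.

The other concern is exposure. The top dose requires 150 mg/mL, probably as a suspension, and thirty minutes may precede peak concentrations. For the result to be empty, however, very little drug could have reached the brain even at 300 mg/kg. That is unlikely in fasted rats given a solubilizing vehicle, since oral almorexant begins promoting sleep within roughly the first hour at doses in this range. Absorption may be less than proportional to dose, which limits claims about exposure margins but does not alter a result stated as administered dose.

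Preserved performance also makes pharmacological sense. Blocking orexin receptors reduces the drive to stay awake, but rats remain readily aroused by handling and can then move normally, whereas zolpidem enhances GABA-A inhibition and impairs coordination directly.

She should report a no-observed-effect dose of 300 mg/kg orally, the highest dose tested, for accelerating rotarod performance thirty minutes after dosing in fasted male rats. No impairing dose was identified, so any threshold lies above the tested range. The statement applies to motor performance at that time and does not imply an absence of sleep promotion.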